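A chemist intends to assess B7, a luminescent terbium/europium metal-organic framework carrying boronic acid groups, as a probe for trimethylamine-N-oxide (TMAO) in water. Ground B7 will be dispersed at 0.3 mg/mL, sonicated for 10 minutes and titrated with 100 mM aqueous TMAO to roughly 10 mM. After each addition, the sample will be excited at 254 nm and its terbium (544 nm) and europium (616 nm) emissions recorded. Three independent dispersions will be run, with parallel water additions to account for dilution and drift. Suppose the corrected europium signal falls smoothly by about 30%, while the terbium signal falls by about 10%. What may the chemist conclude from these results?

The parallel water additions account for dilution of roughly 10%, along with settling and drift, so the remaining changes follow from adding TMAO. The europium-to-terbium ratio falls to 0.70/0.90, or about 0.78 of its starting value.

One possible alternative is an inner filter effect. Losing 30% of the signal would require an added absorbance of about 0.15 along the effective light path. TMAO is a saturated amine oxide with negligible absorption at 254 nm and none of consequence in the visible, so 10 mM should fall well short. Moreover, attenuating the excitation would dim both emissions about equally. Even if an absorbing impurity caused the whole 10% terbium loss, the ratio change would remain.

Another consideration is that TMAO is a weak base and may raise the pH of unbuffered water, which could affect the boronic acid groups. Its conjugate acid has a pKa near 4.7, so the solution should become only mildly alkaline at most. This bears on how the response arises, and a pH-matched blank would be needed before attributing it specifically to binding at boron.

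The chemist may conclude that B7 gives a concentration-dependent, ratiometric response to millimolar TMAO in water, with europium quenched more strongly than terbium and the ratio falling by about 22% at 10 mM. This supports its use as a candidate probe under these conditions, while selectivity, mechanism and performance at micromolar concentrations remain separate questions.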